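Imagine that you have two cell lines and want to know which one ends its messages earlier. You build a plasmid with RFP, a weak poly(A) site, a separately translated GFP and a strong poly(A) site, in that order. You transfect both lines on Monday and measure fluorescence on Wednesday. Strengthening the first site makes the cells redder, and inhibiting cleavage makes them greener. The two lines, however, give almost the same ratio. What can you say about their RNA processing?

Those colours come from transcripts made on many plasmid copies outside the chromosomes. Cleavage happens during transcription, and a plasmid may differ from a native gene in chromatin, polymerase speed and copy number. We do not know which of these matters, but such a reporter can pass both of your checks and still hide a difference between lines. So you cannot yet call them alike.

What you should do is put that same reporter into the genome. Place it between piggyBac repeats under doxycycline control, provide rtTA, a marker and transposase, and grow three independent pools per line. Do likewise for a control without the first site. Select for about two weeks so that free plasmid disappears, induce, and measure about two days later. Take the median log2(RFP/GFP) of the red-positive cells and subtract each line's control. The larger value indicates more early cleavage.

This advice rests on only a few lines and reporters. You should therefore ask whether the cells' own genes lean the same way, using 3′-end sequencing that includes intronic sites.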